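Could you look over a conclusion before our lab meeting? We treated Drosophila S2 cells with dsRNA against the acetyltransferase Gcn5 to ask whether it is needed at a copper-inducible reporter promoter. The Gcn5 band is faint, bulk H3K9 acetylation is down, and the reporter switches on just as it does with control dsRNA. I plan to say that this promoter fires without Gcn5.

First find out whether Gcn5 has left that promoter. Both blots average over the cell, and the few molecules one promoter needs could come from your faint band.

Repeat the induction, collecting chromatin before copper and throughout the response, with RNA and protein from the same cultures. Choose times from cells given control dsRNA, and include a late sample to catch delayed arrival. Run chromatin immunoprecipitation for Gcn5, H3K9ac, total H3 and IgG, using the same antibodies in both groups. Amplify the promoter and a distant locus.

Convert to percent input and subtract IgG. Wherever the control clearly exceeds background, divide knockdown Gcn5 signal by control signal to get residual occupancy. Normalize H3K9ac to H3, and compare with uninduced cells.

If Gcn5 stays near background and local acetylation stays suppressed while the reporter fires, your conclusion is supported. If Gcn5 arrives, even late, say that induction was unchanged at the depletion achieved and the requirement is unresolved. Then try a degron or knockout and repeat these promoter measurements.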